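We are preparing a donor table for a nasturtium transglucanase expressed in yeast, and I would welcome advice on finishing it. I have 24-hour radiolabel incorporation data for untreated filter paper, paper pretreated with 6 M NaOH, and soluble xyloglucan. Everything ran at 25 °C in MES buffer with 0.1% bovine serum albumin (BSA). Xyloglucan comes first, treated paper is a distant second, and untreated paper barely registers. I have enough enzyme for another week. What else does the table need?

Spend the week varying BSA, since both paper entries could be serious underestimates. The likely cause is enzyme adsorbing to fibres, which 0.1% BSA may do little to prevent.

First, repeat all three donors with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v), loading each 20 mg of paper with 20 µl. Should enzyme run short, begin with 3%. Look for the papers to gain while xyloglucan stays nearly flat. Experience here is confined to one enzyme, so your optimum may lie elsewhere.

Second, set up the paper series without acceptor and keep it humid overnight. Give it six hours in elution buffer, then measure the released activity on xyloglucan. Divide by the activity of enzyme taken through the same steps without paper. If BSA raises that recovery, you have evidence for adsorption.

Finally, build the table at the lowest BSA level where paper activity has essentially levelled off, and put the conditions in the legend. Keep both papers as separate entries, because poorer accessibility can leave untreated paper around tenfold lower. Avoid presenting the ratios as intrinsic specificity.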